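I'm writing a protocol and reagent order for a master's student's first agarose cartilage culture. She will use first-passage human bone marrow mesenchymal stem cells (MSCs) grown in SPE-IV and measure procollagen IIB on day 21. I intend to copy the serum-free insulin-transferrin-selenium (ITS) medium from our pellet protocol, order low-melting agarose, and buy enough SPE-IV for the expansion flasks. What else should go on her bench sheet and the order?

Order enough SPE-IV to last through induction too, plus a live/dead kit. Your pellet medium differentiates these MSCs in aggregates but won't keep them alive in agarose, although chondrocytes apparently manage there.

Her sheet should specify high-glucose DMEM containing 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Have her cast 100 µL disks of 2% low-melting agarose at 9 million cells/mL and use this medium immediately. She should renew it daily for three days, then every two to four days through day 21.

Is this sure to work? With your cells and gel, you can rely on good viability at day 10 and on differentiation remaining possible. Expect procollagen IIB in most live cells recovered on day 21, without extracellular type II collagen. Survival past day 10 is less certain, so have her judge it by staining intact disks.

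Budget 5 mL of SPE-IV for every 100 mL of finished induction medium, and place the order.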